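Reading that two yeast cultures received equal doses of azide, you might take them for replicates. Yet azide added straight to growing cells slows their internal particles far more than azide given in glucose medium after a sugar-free wash. Direct addition probably acidifies the cells more, though why washing protects them is unknown.

"Growing on ethanol" is just as incomplete a description. The yeast ADH2 promoter drives strong expression in cells raised on ethanol, but little in minimal-medium cultures that turn to ethanol after exhausting glucose, possibly because protein synthesis is then limited. In both cases, the route to a condition changes the response to it.

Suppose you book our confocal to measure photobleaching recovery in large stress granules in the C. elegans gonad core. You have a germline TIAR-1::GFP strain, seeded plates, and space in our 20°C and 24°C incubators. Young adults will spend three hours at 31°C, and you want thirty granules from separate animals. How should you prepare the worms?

Your plan fixes the last three hours and leaves the preceding days open. Organisms bring the physiology of those days into any treatment. Here the incubator, like the wash or the earlier sugar, sets the starting state. Choosing the warmer one, as people often do to limit transgene silencing, could leave you with bright worms and almost nothing to bleach.

Rearing at 24°C nearly abolishes large core granules, possibly through acclimation. Oocyte granules and heat-shock reporter induction persist, so neither will warn you. With azide you can pick either protocol and hold it fixed, but here you need the cooler history. Keep the worms fed at 20°C from hatching, using a knock-in if your transgene silences. Pick mid-L4 larvae, allow another 18–20 hours at 20°C, and heat them on sealed, seeded plates in a water bath. Bring them to us immediately, because the granules disappear over about four hours.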